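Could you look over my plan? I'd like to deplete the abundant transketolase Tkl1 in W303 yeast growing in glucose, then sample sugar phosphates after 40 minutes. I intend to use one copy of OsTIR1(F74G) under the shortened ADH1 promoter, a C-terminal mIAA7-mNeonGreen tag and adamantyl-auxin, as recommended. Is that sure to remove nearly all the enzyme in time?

It is the right starting design, but it carries no guarantee. With 0.5 µM adamantyl-auxin, it removes about 90% of Vph1 in 30 minutes, while other targets lag or plateau.

Measure Tkl1 fluorescence at 0, 30, 40, 60 and 120 minutes, subtract background, and normalize to tagged cells lacking receptor. If depletion disappoints, don't assume TDH3 will help. ADH1 already supplies enough receptor, and extra can increase basal loss or leave a larger fraction. Keep ADH1 unless a parallel TDH3 strain retains less Tkl1 at 40 minutes with acceptable basal loss.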